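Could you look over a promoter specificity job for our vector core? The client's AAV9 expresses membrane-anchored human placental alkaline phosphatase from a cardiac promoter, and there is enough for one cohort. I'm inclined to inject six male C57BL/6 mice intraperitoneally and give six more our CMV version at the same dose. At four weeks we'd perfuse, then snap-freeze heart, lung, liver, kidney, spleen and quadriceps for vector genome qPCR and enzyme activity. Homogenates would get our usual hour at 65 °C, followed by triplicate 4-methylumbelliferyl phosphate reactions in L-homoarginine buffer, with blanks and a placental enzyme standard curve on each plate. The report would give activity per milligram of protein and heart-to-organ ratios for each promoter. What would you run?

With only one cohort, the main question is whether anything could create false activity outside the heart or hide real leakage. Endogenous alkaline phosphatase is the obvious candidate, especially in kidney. Heat and homoarginine are meant to remove it, but what would each organ read in a mouse that never received vector? With all twelve animals dosed, you can't tell, and neither buffer blanks nor genome counts supply that number.

Reasoning only shows that the baseline is missing. It took experimental evidence, so far limited, to suggest that mouse kidney can stay strongly active through both treatments with no reporter present. The size of that background is poorly documented, so it needs measuring in your own assay. Otherwise you risk telling the client that a good promoter leaks in kidney.

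I would add about four vehicle-injected mice to the two groups and reserve part of every organ for histochemical staining. Keep the harvest, qPCR and assay as planned, and subtract each organ's vehicle mean before calculating ratios. Count kidney as expressing only if it exceeds vehicle and also stains. If it is equally high in vehicle mice and unstained, report it as background and exclude it from the specificity comparison.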